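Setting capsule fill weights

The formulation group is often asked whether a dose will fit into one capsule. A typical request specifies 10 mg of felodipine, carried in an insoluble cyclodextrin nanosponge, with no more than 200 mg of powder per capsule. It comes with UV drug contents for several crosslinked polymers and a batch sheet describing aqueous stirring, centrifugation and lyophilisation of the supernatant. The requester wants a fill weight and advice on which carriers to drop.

The telling detail is that a nearly water-insoluble drug was loaded from water, with the sediment discarded. These contents may be only about a tenth of what ethanol soaking and filtration could achieve, so using them could eliminate a suitable carrier. Establish the loading before calculating fills.

1. Dissolve the drug fully in a volatile solvent, preferably absolute ethanol. The amount in solution appears to count for more than the stronger cavity binding in water.
2. Spot-test each polymer, because it must remain insoluble and manageable. Start with carbonate networks, as pyromellitic esters may become gummy.
3. Mix 10 mg/mL drug and 5 mg/mL carrier, and stir for 48 hours at room temperature to allow uptake. Exclude light to protect the drug.
4. Filter to retain the loaded particles, then dry them for about three days at 25 °C. Budget for some 90% of the drug remaining in the filtrate.
5. Process each polymer in water and 50% ethanol as well, with identical recovery, and select by assay. The supporting evidence is limited, so every new drug needs this screen.
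6. Release the drug from 20 mg of product into 10 mL of ethyl acetate by sonicating for one hour and stirring overnight, then read by UV. Record L = 100 × drug mass / carrier mass, stating this basis to prevent dosing errors.
7. Check against a physical mixture of matching composition, since the assay includes surface drug. Incorporation is supported by crystal-free electron micrographs, shifted or masked infrared bands, broader solid-state NMR drug signals and burst-free release.
8. Calculate fill weight as dose × (100 + L) / L, because the powder includes both drug and carrier. Fitting 10 mg into 200 mg requires L of at least about 5.3, before allowing for excipients.

This entry excludes water-soluble drugs and soluble, uncrosslinked cyclodextrins, for which aqueous complexation remains suitable.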